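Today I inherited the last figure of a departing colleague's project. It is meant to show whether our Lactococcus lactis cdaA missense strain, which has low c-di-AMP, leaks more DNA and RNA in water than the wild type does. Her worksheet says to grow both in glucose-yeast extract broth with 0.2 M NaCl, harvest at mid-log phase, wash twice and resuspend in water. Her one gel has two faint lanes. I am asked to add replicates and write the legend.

The 0.2 M NaCl in the harvest culture catches my eye. It was presumably there to keep the mutant healthy, but even 0.05 M during growth can reduce later lysis, and two washes will not cancel that. Replicating her gel might just reproduce a rescued mutant.

I will raise starters in GM17 at 30°C, unshaken, and pass both strains at 1:100 into her broth with the salt left out. That pair becomes the figure's main comparison. Mutant cultures at 0.05, 0.1, 0.15 and 0.2 M become the rescue lanes. Harvesting from GM17 or heart infusion would be no fix, since those can protect too.

At OD600 0.5 I will wash as before, take up the cells from 1.5 mL in 100 µL of water, spin within a minute and load 20 µL. If the mutant needs salt to grow, I will use the lowest workable amount for both strains.

This effect rests on little more than qualitative gels, so the salt series is my own check. The legend must name the final growth medium.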